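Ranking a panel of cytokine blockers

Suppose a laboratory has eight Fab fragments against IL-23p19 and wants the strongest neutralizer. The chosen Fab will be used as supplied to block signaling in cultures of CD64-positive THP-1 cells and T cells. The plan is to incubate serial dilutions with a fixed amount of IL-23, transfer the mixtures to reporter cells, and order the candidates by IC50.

This plan is suitable. A soluble assay can mislead when whole antibodies are destined for cultures in which the cytokine's producers bear Fcγ receptors. An anti-IL-23 IgG1 and its Fc-silenced counterpart, for example, are equally effective against premixed cytokine but differ by about an order of magnitude alongside CD64-positive THP-1 producers. That difference requires an Fc able to engage the receptors.

A Fab has no Fc, and in this case both the candidates and the final reagent are Fabs. Building wild-type and silenced IgG versions would therefore answer a question about molecules the laboratory does not intend to use.

Choose an IL-23 concentration that gives a strong but unsaturated reporter signal, and hold the preincubation time constant. Titrate each fragment in replicate across both plateaus, including an irrelevant Fab, cytokine-only wells and unstimulated wells. Fit four-parameter logistic curves and compare the IC50s in molar units. Take forward the Fab that gives complete inhibition with the lowest reproducible IC50.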